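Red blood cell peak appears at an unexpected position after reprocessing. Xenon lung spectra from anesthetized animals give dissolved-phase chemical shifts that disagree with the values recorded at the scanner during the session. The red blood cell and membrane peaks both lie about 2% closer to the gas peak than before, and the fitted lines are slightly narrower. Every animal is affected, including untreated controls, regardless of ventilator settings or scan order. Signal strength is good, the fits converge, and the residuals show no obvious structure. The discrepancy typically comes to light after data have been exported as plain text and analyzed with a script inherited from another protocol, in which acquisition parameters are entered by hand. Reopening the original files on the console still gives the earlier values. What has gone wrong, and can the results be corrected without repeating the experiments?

The script most likely uses a spectral width about 2% too small (a dwell time too long), compressing peak separations and linewidths alike. This is correctable without repeating any experiments.

1. Compare the script's dwell time, point count and xenon frequency with the original headers. If separations are wrong in hertz, the time or frequency axis is responsible. If only ppm values differ, correct the xenon frequency.
2. Enter the true values and refit everything. For a dwell time error, you can also multiply gas-referenced shifts and linewidths by the entered dwell time divided by the true one. Area ratios should barely change, but T2* needs recalculating.
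3. Confirm that one dataset matches the console, then have the script read parameters from the headers, and check other studies that used it.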